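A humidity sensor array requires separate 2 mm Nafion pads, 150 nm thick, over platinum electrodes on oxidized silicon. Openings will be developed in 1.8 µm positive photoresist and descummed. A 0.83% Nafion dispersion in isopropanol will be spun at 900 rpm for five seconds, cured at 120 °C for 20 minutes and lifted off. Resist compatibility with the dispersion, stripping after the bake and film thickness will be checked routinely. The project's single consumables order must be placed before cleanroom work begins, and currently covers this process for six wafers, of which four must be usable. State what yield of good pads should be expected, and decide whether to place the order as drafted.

Four usable wafers out of six leaves room for two accidents, provided the losses are independent. A weakness in the process would affect all six. Resist attack by isopropanol, difficult stripping and incorrect thickness will be caught by the planned checks, but a film can pass all three and still fail to stay where it is wanted.

The Nafion in each opening meets platinum, any exposed oxide around the electrodes, and the resist sidewall, and it will not behave alike on all three. It has no strong bond to platinum, and on hydrophilic oxide it is particularly vulnerable to liquid creeping underneath. Descumming cleans these surfaces without anchoring the polymer. Meanwhile, a five-second spin is likely to leave liquid that gathers against the sidewalls, joining each pad to the waste film through a thickened rim. The twelvefold ratio of resist height to film thickness therefore does not guarantee a clean break. When the stripper swells the Nafion, the departing sheet can tear the pads or carry them away.

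No defensible yield percentage follows from these details. For purchasing, assume that yield could be low, possibly near zero, especially if a usable array needs every pad intact. Extra wafers would repeat the same failure, and with only one order, discovering it in the cleanroom would leave no remedy. Fortunately, 2 mm features are large enough to pattern by coating the whole wafer and removing unwanted Nafion in oxygen plasma through a simple contact mask, presumably in the tool used for descumming.

Do not place the order as drafted. Add an aminosilane adhesion promoter for the oxide, and mask material with enough extra dispersion for the etching route. Divide the first wafer into pieces and run the complete lift-off with and without promoter. If either version leaves enough intact, electrically responsive pads for working arrays, use it on the remaining five. If neither does, pattern those five by masked etching.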